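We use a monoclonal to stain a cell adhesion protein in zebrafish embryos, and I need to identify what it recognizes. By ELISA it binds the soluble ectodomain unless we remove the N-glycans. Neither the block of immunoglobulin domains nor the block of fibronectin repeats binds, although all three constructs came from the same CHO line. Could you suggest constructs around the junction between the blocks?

Before targeting the junction, test every individual domain beside both blocks and the ectodomain. A domain can bind strongly when the larger construct containing it fails, even from identical cells. How commonly is unknown, so check directly.

If one binds, remove each of its N-glycosylation sites in turn, including complex-type sites, and divide each mutant's titration area by the wild-type area. Retest low-scoring mutations singly and together in the ectodomain, alongside a domain deletion, because fragments can bind through glycans that are otherwise unnecessary. If none binds, map within the ectodomain.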